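Can a badly damaged enzyme give a normal result? Bacterial sensor kinases can, when judged by a reporter that they control inside cells. A remnant of activity drives the whole response, so important residues seem dispensable until the purified enzyme's rate is measured. Wherever a readout has capacity to spare, large losses can pass unseen, however many replicates are run.

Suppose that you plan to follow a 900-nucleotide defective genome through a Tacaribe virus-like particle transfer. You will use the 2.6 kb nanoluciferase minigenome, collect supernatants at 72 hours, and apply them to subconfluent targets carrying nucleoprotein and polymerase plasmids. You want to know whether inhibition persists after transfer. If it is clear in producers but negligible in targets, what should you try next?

Here too, a generous amplifying stage separates the loss from its measurement. Delivered minigenome stands where kinase activity stood, and the supplemented cell is the forgiving reporter. Less minigenome is packaged, yet such targets shine almost normally, probably because abundant nucleoprotein and polymerase relieve competition. You would underestimate carryover or miss it altogether.

Measuring particle RNA, the counterpart of assaying the purified kinase, cannot by itself show inhibition in targets. For that, make untransfected targets your primary readout.

1. Divide each supernatant between cells given no plasmids and cells given both helpers, and read them after 72 hours.
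2. Verify that control signal in untransfected cells stands clear of background from producers lacking polymerase, and drops with dilution.
3. Express each signal relative to the matching control without defective genome. If helpers were masking inhibition, expect a value near one with them and below one without.
4. Measure both RNAs in the released particles, since lower target signal may reflect reduced delivery, continued competition or both.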